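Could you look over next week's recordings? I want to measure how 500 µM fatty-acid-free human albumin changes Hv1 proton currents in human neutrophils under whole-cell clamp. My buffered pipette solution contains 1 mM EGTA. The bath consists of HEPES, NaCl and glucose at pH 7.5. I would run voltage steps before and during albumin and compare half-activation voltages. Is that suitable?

Your EGTA is inside the pipette, and neutrophils respond to albumin with it there. The chelator causes trouble from the bath: in HEK293T cells expressing human Hv1, 1 mM external EGTA shifts activation around −40 mV and obscures albumin's action. Your bath contains no chelator, so that problem does not arise.

Keep both solutions. Divide each current by the step voltage minus the reversal potential, fit Boltzmann curves to the resulting conductances, and report each cell's change in half-activation voltage as you planned.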